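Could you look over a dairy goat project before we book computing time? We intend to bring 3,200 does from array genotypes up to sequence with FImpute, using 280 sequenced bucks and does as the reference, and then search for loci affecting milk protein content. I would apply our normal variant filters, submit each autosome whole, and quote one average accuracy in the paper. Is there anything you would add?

Submit the autosomes whole, but add an accuracy map to your average. In sheep, an overall correlation above 0.9 can coexist with regions several megabases long that fall under 0.7, and one short segment can make FImpute abandon a chromosome. Be ready for similar trouble in goats, and locate it from your own data, as sheep coordinates will not carry over.

First, allocate the 280 sequenced goats to five sets of 56. For each set, hide everything but the array genotypes and impute from the remaining 224. Correlate the hidden genotypes with the imputed ones, variant by variant. Average those values over adjacent 1-Mb intervals and plot them along the genome. Label the clear troughs, using about 0.7 as a starting point.

Second, if a chromosome aborts, choose a suspect block, for instance one that imputes badly with Eagle followed by Minimac3. Make two new FImpute inputs, one lacking that block and one lacking an equally large set of consecutive variants elsewhere. Drop the suspect, and declare it unimputed, only if the first runs and the second still fails. Any other outcome should send you to memory limits, file problems and other parts of the chromosome.

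Third, filter any Minimac3 genotypes you use on their R². Keeping values above 0.4 works well in sheep but discards many variants, so check both the gain and the loss in your goats.

You may find troughs with few array markers and a great many sequence variants. The array might be too sparse there to distinguish real haplotypes, or misaligned duplications or assembly faults might be generating variants that do not exist. Either would fit that pattern, and it gives no grounds for deletion.

Run the milk protein scan on everything that completes, and be cautious about any peak that lies in a labelled trough.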